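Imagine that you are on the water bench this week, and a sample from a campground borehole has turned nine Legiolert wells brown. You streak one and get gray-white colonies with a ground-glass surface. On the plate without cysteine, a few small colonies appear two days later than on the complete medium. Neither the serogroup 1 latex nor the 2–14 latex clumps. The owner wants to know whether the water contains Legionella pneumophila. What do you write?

You write "presumptive L. pneumophila, identification pending." Many of you wanted to say false positive, because two tests agree. But some environmental L. pneumophila grow weakly without cysteine and are also missed by latex, so one organism can fool both. Would another passage on cysteine-free agar help? These isolates can grow again, and you still won't know what you have.

So ask about the species directly. Take 1 mL from a brown well and spin it at 13,000 × g for two minutes. Resuspend the pellet in 200 µL of water, heat it at 95°C for ten minutes, and put 1 µL into a 10 µL qPCR for the mip gene. Or run a colony in duplicate by MALDI-MS, looking for at least one score above 2.00. If either identifies L. pneumophila, report it as confirmed and note the odd results.

If neither does, you have eight more wells to try before you dismiss the tray. Nobody knows how widespread these isolates are, so don't assume the identity from the plates either.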